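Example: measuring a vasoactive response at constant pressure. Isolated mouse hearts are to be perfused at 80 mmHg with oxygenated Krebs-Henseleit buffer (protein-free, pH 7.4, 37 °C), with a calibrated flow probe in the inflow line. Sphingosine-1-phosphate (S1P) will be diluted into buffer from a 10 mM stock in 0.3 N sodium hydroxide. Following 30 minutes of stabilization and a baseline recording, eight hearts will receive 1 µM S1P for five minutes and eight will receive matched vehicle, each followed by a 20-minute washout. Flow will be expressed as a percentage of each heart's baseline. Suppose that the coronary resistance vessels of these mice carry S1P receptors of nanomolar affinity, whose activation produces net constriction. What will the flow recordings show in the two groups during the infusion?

The buffer contains no protein, whereas S1P in blood travels mainly on HDL and albumin. Without a carrier, this poorly soluble lipid can stick to glass and tubing, so the concentration reaching the heart may be below the nominal 1 µM. To abolish the response, however, those losses would have to bring it below the range in which the receptors respond. The dose is roughly a hundred times an affinity of 10 nM, and even a 90% loss would leave 100 nM. Moreover, S1P does not need a carrier to activate its receptors, and omitting albumin increases the free fraction of whatever arrives. Carriers can influence the potency and balance of signalling, so the size of the response need not match that in blood, but there is no good reason here to expect it to disappear or reverse.

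The receptors will therefore be activated, and the resistance vessels will constrict. Flow equals the pressure difference divided by resistance, and perfusion pressure is held at 80 mmHg, so increased resistance must appear as reduced inflow. For illustration, a 25% rise in resistance would lower flow to 80% of baseline, and a doubling would lower it to 50%. The actual size cannot be calculated from receptor affinity alone.

The vehicle is diluted 10,000-fold, adding just 30 µM hydroxide to a buffer containing about 25 mM bicarbonate. It will have a negligible effect on pH, and a stabilized heart should drift little in five minutes.

During the infusion, flow in the S1P hearts will fall below baseline soon after the lipid reaches the coronary bed, while flow in the vehicle hearts will stay close to 100%. The gap between the groups measures the coronary constriction caused by S1P.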